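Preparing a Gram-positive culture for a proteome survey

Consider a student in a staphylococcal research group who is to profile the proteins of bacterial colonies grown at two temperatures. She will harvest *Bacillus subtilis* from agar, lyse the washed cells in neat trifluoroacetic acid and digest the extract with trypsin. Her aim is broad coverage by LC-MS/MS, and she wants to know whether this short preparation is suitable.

Acid lysis performs poorly with plate-grown *Staphylococcus aureus* DSM 20231, where peptide identifications are roughly a third of those from bead-beating. This student's organism is *B. subtilis*, for which TFA is a good choice, so no comparison of methods is needed.

She should treat cells equivalent to 2 mL at OD600 = 1 with 50 µL of the acid for 5 minutes at 55 °C and neutralise with 450 µL of 2 M Tris base. After the routine plating for inactivation, she can proceed with digestion and analysis.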